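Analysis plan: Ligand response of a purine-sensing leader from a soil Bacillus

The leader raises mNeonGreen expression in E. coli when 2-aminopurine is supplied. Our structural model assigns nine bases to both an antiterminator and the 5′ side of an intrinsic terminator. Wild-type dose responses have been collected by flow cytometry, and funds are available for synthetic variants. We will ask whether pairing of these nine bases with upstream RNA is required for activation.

Rationale. We will disrupt the antiterminator by flipping terminator pairs, meaning that the two partners trade sides. A single nine-pair mutant would be ambiguous. Termination can deteriorate with as few as four loop-end flips, although pairing, GC content and the U-tract are conserved, so an intended off mutant may be on. This threshold has little evidence behind it, and we will determine our own. Predicted stability will not qualify any variant.

Constructs. We will list the terminator pairs whose 5′ bases also pair in the antiterminator. Two cumulative series will advance from opposite ends of that segment in single-pair increments. Small variants take priority because the usable range may cover only two or three flips.

Essential control. Wild type and every variant will have a terminator-only counterpart, deleted for the aptamer and the antiterminator's upstream strand. U-tract disruptions will not substitute, as they cannot explain unexpected brightness.

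Measurement. Full switches will be read with and without ligand, alongside their counterparts, in independent replicate cultures. Readthrough will be (F − B)/(C − B), where F is counterpart fluorescence, B is fluorescence of reporter-free cells and C is that of a matched reporter with no terminator.

Eligibility. A variant will inform the mechanism only if its readthrough remains close to wild type, considering replicate variation and the switch's dynamic range.

Interpretation. Low expression in both conditions with normal termination will support lost antitermination. High expression with a leaky counterpart will be classified as terminator damage and will not count against the model. High expression with normal termination will suggest an unintended fold involving upstream RNA. Our conclusion will rest on the smallest eligible locked-off variants, checked for agreement between series.

Contingency. If no variant shuts off while retaining normal termination, we will mutate the antiterminator's upstream strand at positions the aptamer tolerates.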